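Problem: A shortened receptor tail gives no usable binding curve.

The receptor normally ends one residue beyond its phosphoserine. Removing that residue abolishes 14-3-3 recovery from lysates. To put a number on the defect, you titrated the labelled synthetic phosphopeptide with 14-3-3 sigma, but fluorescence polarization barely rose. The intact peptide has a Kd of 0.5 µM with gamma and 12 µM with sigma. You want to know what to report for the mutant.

Do not report it as a nonbinder yet. Expect a terminal deletion to raise the parent's Kd roughly 3- to 25-fold. That predicts about 1.5 to 13 µM with gamma, but 36 to 300 µM with sigma, which your titration could miss. The multiplier comes from limited evidence and needs testing on your receptor.

The lysate result does not settle the matter. Recovery there requires cellular phosphorylation, which the same deletion can impair. With excess 14-3-3 at concentration P, occupancy is approximately f × P/(Kd + P), where f is the fraction phosphorylated. Modest losses in both terms can erase a band, while the synthetic peptide has f near one.

1. Repeat with gamma or eta, since isoforms can differ thirtyfold. Use about 10 nM labelled phosphopeptide and protein from 1 nM to about 100 µM. Run the parent and an unphosphorylated control alongside.

2. Fit signal = baseline + amplitude × P/(Kd + P), then add points near the fitted Kd.

3. Compare parent and mutant in a brief kinase reaction. A long incubation lets a poor substrate catch up.

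4. Determine f in cells on phosphate-affinity gels, identifying bands with phosphatase-treated and serine-to-alanine samples.

5. If there is a neighbouring phosphosite, compare singly and doubly phosphorylated synthetic peptides. A phosphate immediately upstream can push Kd to hundreds of micromolar, making kinase-treated material unreliable for this purpose.

6. Measure a weak but functional native tail by the same method, because surface and solution values can differ fivefold. If the mutant binds at least as tightly, affinity alone cannot explain a failure in cells. Examine phosphorylation and other partners, including COPI, whose binding the phosphate itself can block.

Report Kd by isoform, with a lower bound for sigma if necessary, and list phosphorylation separately. Do not expect this retained binding from a deletion that removes the phosphoserine.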